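What would you expect from yeast given no inducer? A blank blot, presumably. Yet Pichia colonies that secrete a protein abundantly under methanol control can stain fully without methanol. Probably the promoter runs a little, the membrane collects protein for hours, and the colour reaches its ceiling.

Now think of flies fed a drug that stabilises a repressor, to keep a gene knockdown quiet until adulthood. At 25°C the repression is incomplete, and they can emerge already impaired. In both, the condition labelled "off" is doing real work. Keep that in mind for this choice.

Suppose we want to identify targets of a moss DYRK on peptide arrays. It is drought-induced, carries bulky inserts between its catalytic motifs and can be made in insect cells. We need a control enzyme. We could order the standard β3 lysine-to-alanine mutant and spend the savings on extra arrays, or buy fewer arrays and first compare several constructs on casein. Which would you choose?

Notice that the first option never measures its own "off". When a shutdown is only partial, its product piles up and the baseline climbs. Our mutant is the uninduced yeast, or the drug-fed fly, and the array collects whatever phosphate it transfers. With those inserts, I'd suspect it could transfer a lot. True targets would light up on both arrays, and we'd discard them.

We don't know about moss, but one divergent DYRK retains roughly half its activity as a lysine mutant. Could you check by looking for dominant negativity? No, because that mutant is strongly dominant, while much quieter ones can do nothing to cells.

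So take the second option. Make lysine, activation-loop and catalytic-aspartate mutants. Run equal amounts in linear reactions beside wild type and a mock purification, and put a well-behaved, near-background mutant on your arrays.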